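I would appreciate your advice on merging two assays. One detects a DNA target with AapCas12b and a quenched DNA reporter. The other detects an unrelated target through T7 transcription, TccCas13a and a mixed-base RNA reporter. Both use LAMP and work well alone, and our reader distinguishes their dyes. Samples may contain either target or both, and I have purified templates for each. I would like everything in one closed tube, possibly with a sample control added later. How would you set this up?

Ordinarily you would pool the reagents, confirm clean blanks and assign one color to each target. The weakness is that activated AapCas12b can also cut mixed-base RNA, so its target may light both colors. Blanks miss this because Cas12b remains inactive in them. Some laboratories see no interference, so find out what your mixture does.

1. Most importantly, give the full mixture abundant Cas12b target alone, and compare its RNA channel with a no-target tube. Also challenge every reporter with each activated enzyme at your working temperature. For Cas12b, use about 100 nM enzyme and guide with 1 µM reporter in amplification buffer. If nothing crosses over, keep TccCas13a.

2. If crosstalk appears, move your second target to HheCas13a with poly(U), which AapCas12b spares, and give AapCas12b a poly(T) reporter. HheCas13a sometimes fails in one pot, so screen primers and guides and confirm its signal before committing. Substituting BrCas12b will not help, as it cuts RNA too.

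3. You can then use TccCas13a and the mixed-base reporter for your sample control. Since Cas12b lights that channel, its target must itself count as evidence of a valid sample. A tube dark in every channel is invalid. If TccCas13a leaks into the poly(U) channel, lower that reporter's concentration.

4. Begin with one hour at 56 °C, 80 nM of each enzyme–guide complex and 4 µM DNA reporter. Where needed, add 1 µM poly(U) and 2 µM mixed-base reporter.

5. Run blanks, single targets and all combinations. Subtract the blank, then divide by each channel's highest corrected value. Abundant Cas12b target must leave your second target's channel at baseline. If stray signal needs activated Cas12b and survives omitting Cas13a, replace the reporter.

Support for the three-channel arrangement is limited. Rescreen reporters whenever temperature, buffer or Cas12 enzyme changes, and separately validate crude samples and trace targets amid excess Cas12b target.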